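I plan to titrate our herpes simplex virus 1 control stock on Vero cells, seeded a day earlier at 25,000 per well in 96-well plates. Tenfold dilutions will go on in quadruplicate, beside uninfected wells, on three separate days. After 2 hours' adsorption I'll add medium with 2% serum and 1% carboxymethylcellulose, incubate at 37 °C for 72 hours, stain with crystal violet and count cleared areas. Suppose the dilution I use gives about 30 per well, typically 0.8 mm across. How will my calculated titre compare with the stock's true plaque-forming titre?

Let's follow one infectious particle. It lands on a roughly confluent Vero layer and has two hours to attach and enter, which is a normal allowance. Then the viscous overlay arrives. Its first progeny appear within roughly half a day and infect the adjoining cells, and the patch widens through several more rounds. Could progeny drift off and found extra plaques? A few might, but 1% carboxymethylcellulose in an undisturbed plate should keep that minor.

What our growing patch is likely to meet is another patch. The well is about 6.4 mm across, giving us 32 mm². A 0.8 mm plaque occupies 0.5 mm², so thirty add up to 15 mm², nearly half the floor. Two plaques touch whenever their centres lie within 0.8 mm, which gives each an encounter zone of 2 mm². With thirty scattered randomly, each has nearly two neighbours in that zone, and only about one in six stays isolated. By 72 hours, most of our founders share a clearing with another.

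We can recognise some lobed clearings as doubles, so let's be generous and lose a plaque only when centres lie within 0.4 mm. Even then, we need roughly forty founders to count thirty. If we separate lobes less well, the loss approaches half or more. For merging to be negligible, plaques would need to cover only a few percent of the well. Our quadruplicates and separate days will all share this bias, so they can agree nicely and still be low.

We should expect the calculated titre to underestimate the true one, by roughly a quarter to a half, and possibly more if every connected clearing counts as one. The next tenfold dilution would largely avoid merging, but gives only about four or five plaques per well, so we would need many more wells. Better options are to stain at about 36–48 hours and count the smaller plaques under a microscope, or to use 6- or 12-well plates, where thirty plaques of this size have room to stay separate.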